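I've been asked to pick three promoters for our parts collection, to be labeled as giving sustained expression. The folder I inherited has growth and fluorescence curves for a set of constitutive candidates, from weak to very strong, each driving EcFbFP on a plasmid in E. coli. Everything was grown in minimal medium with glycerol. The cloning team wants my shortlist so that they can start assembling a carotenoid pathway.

Fluorescence per cell reflects how much reporter survives and carries its flavin, as well as how much is made. That matters for my shortlist, because heavily expressed EcFbFP can dim in this medium under a perfectly steady promoter. Degradation contributes, and flavin supply might. I could end up rejecting my strongest candidates for their reporter's behavior.

I'll move the contenders to iLOV and make a YFP twin of each, using the same backbone and strain. All will grow with plenty of air in the glycerol medium. For each culture I'll calculate c, its fluorescence/OD minus that of nonexpressing cells, and fit ln(c) against time wherever ln(OD) is straight. Slopes near zero in both twins earn the label. A downward trend counts against a promoter only if YFP shares it.

Where twins disagree, I'll blot equal biomass from three exponential-phase times to see whether the protein itself is dropping. The drift has been shown with only one strong promoter, so I can't guess which of mine are affected. The shortlist waits for this check.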